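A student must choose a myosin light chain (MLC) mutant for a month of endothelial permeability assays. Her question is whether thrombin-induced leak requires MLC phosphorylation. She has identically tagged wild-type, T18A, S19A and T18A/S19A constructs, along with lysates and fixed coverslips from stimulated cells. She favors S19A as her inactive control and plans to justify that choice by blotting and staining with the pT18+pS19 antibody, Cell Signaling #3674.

Question 1. Will her blot support that choice?

It probably will not. S19A remains phosphorylatable at T18, and that single phosphate suffices for #3674 to detect the mutant on a blot. Wild type and S19A should react, whereas T18A and T18A/S19A should not. The pattern is established only in porcine aortic endothelial cells, and weak T18 phosphorylation could hide the band.

Question 2. Could she rely on negative staining instead?

She could not, because the antibody scarcely stains S19A cells even when pT18 is present. Both microscopy and native lysates can make it seem selective for two phosphates, so validation does not carry between assays or mutants. She should run Phos-tag gels, which separate MLC by phosphate number, and probe parallel blots with #3674 and a total-MLC antibody. An S19A signal level with wild type's middle band indicates one phosphate.

Question 3. Which construct belongs in the permeability assays?

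She should use T18A/S19A, after confirming that it lacks phospho-specific signal. Either single mutant can support peripheral actin bundling and barrier disruption. Continued leak with S19A could wrongly persuade her that phosphorylation is dispensable.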